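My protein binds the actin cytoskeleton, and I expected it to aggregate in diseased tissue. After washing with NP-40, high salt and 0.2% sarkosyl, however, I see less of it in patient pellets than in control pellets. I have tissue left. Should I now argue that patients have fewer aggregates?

That claim would be premature. Those washes leave actin behind, so your band may mostly represent functional protein attached to it. Losing that pool could cut the signal by something like half even while aggregates become more common.

Prepare a harsher pellet using Triton, dense sucrose, salt with DNase, and 0.5% sarkosyl. Adjust it on pilot tissue until actin is undetectable and a known aggregate still remains, then compare your groups in that fraction. Evidence for such reversals is sparse, so blot both pellets side by side to check your own protein.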